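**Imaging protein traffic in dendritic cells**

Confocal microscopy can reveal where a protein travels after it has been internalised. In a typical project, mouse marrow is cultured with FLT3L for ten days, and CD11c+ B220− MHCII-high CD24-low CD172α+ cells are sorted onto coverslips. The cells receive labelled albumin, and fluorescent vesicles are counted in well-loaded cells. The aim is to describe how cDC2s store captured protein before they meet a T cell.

Cell identity must be settled before imaging begins. DC-lineage precursors can account for half of this preparation, and they accumulate far more soluble protein than cDC2s despite being weak at priming. A microscopist who chooses well-loaded cells will therefore tend to photograph precursors.

To separate them, include CD115, CX3CR1 and CD83 in the sorting panel, and keep the suspension chilled to preserve CD115. Apply the conventional gate to live singlets, then place CD115 and CX3CR1 thresholds using fluorescence-minus-one controls. Collect cells lacking both markers as cDC2s, dividing them into CD83− immature and CD83+ mature fractions. Put the precursors, which carry both markers, on their own coverslip.

Expose each fraction to labelled protein for one hour at 37°C, alongside a 4°C control, and choose fields without regard to brightness. Faint loading is normal for cDC2s, which should cluster and extend dendrites after a night in culture. This scheme applies to mouse FLT3L cultures and would need testing before use on tissue or human cells.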